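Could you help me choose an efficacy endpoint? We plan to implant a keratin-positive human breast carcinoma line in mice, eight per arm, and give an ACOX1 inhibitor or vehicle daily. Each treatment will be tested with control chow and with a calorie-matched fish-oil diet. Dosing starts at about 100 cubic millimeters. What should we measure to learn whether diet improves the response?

Your treatments could change what a tumor is made of, and the customary endpoint, size, lumps all its contents together. Any pooled reading can stay high while the part you care about falls. In HIV research, blocking particle assembly can even increase viral protein in the medium, probably because unassembled protein leaks out and is counted along with particles.

For you, the surplus would be fluid, necrosis and possibly stroma, all mistaken for surviving cancer. If it is greater on fish oil, you could miss the very interaction you want. Indeed, on that diet, ACOX1 inhibition can deplete cancer cells without measurably shrinking tumors, apparently for this reason.

Prespecify viable cancer burden, keeping calipers for growth curves and humane limits. Harvest all arms after equal treatment time, then bisect, drain and weigh each tumor. On whole sections from at least three levels, score pan-keratin-positive cells blind. Accept only those with intact nuclei outside necrosis, since debris can retain keratin. Multiply their fraction of tissue area by drained weight, and test the diet-by-drug interaction on the logarithm of that value.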